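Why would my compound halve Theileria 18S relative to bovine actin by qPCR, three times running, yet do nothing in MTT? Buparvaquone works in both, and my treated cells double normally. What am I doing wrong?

Probably nothing. MTT mostly measures host metabolism, and cells can keep dividing for days with a much reduced parasite load, perhaps because the remaining schizont is enough. Buparvaquone also arrests or kills the host, so it scores in both assays, but another compound can lower the load about as much and leave MTT unchanged.

The likeliest explanation is a real, partial reduction in parasite load. If your template is cDNA, the next possibility is less rRNA per parasite, with numbers unchanged. The third is a rise in actin expression, since a twofold change is only one cycle. Check the raw Cts at equal input to see which target moved, and add a second bovine reference gene.

The quickest independent test is Giemsa or DAPI on cytospins after DMSO, your compound and buparvaquone. Count parasite nuclei in 100 to 200 cells per sample, blinded, and note any parasite-free cells. Pair that with genomic DNA qPCR for a single-copy gene from each species. Fewer nuclei and genomes confirm a lower load, whereas normal counts with low 18S RNA point to reduced parasite activity.

Then run a dose range for six to eight days, replacing compound at each split and following both cell counts and parasite load. Include a washout arm to see whether the parasite rebounds. Growth may slow once the load falls far enough, but rank the compound by qPCR or microscopy either way. If the load plateaus, you have a partial inhibitor.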